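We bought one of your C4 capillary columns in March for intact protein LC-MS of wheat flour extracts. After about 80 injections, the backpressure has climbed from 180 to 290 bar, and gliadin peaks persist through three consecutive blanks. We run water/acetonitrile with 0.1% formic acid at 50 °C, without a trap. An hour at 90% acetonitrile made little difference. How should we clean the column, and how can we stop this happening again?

The likeliest cause is gluten protein deposited at the column inlet. Gliadins dissolve well in aqueous alcohol but poorly in 90% acetonitrile, so your wash would have left them in place. First, disconnect the column and check the system pressure, and test any separable emitter, since a blockage there could account for some of the rise.

With the outlet going to waste, wash at 50 °C and about a quarter of your normal flow with 50 to 60% isopropanol containing 0.1% TFA, for at least 20 column volumes or overnight. Watch the pressure, as this mixture is viscous. Follow with several quick gradients from 10 to 70% acetonitrile, re-equilibrate thoroughly in formic acid to clear the TFA, and run a blank.

If carryover remains, run a gradient with the injector bypassed. If the peaks disappear, clean the needle and loop with 50% isopropanol and inspect the rotor seal. If they persist, disulfide-linked glutenins may be holding protein on the column, so try several loop injections of 10 mM TCEP in 50% isopropanol at about pH 4 to 5, then repeat the wash.

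High pressure with clean blanks points to starch or other particles at the inlet. Backflush only if the care sheet permits it, because capillaries without an inlet frit can lose their packing. If pressure stays high and a protein standard shows poor peak shape, replace the column.

To prevent a recurrence, fit a C4 trap or guard and an inline filter. Reduce the extracts if your analysis allows it, then centrifuge at 16,000 g for 10 minutes after diluting into loading solvent and cooling to autosampler temperature, since both steps can precipitate gluten. Start with 100 to 200 ng per injection, end each run with two short gradient cycles, and repeat the isopropanol wash after each batch or whenever pressure rises by 10 to 15%.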